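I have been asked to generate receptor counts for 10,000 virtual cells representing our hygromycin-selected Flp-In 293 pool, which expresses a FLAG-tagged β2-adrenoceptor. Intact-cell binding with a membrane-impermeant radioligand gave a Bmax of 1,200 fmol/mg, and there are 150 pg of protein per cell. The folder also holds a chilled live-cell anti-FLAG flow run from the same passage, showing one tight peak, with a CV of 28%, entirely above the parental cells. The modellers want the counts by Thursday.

I should use a single narrow distribution centred on the binding result. The mean is M = 0.602 × Bmax × protein per cell, so 0.602 × 1,200 × 150 gives about 108,000 receptors per cell.

Is there any reason to do more? I would worry if all I knew about this pool were its integration site and its drug resistance. With some receptors, such pools run from undetectable to very bright, and a narrow curve would invent responsive cells while shortchanging the real expressers. I would then need to measure the shape, or try broad mixtures until I could.

Here the shape has been measured. The flow run shows one tight positive peak with nothing overlapping the parental cells. It comes from the same passage as the binding data, and both assays see surface receptor, so a negative subpopulation has no place in this model.

I will draw from a lognormal with σ² = ln(1 + 0.28²) ≈ 0.075 and μ = ln(M) − σ²/2 ≈ 11.56, confirm that the draws return the mean and CV, and send them off.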